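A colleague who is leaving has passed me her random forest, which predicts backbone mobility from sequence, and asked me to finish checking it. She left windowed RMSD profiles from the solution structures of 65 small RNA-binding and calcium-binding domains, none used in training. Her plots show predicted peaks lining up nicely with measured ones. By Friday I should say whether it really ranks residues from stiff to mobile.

First I'll test the forest against PSIPRED calls recoded as coil = 3, strand = 2 and helix = 1. Those matching peaks may simply be loops, which any secondary structure predictor could find, and correcting for disorder wouldn't expose that. For each domain I'll compute both Spearman correlations with RMSD, using average ranks for ties, and subtract the rule's from the forest's. Unless the differences are significantly positive by a Wilcoxon signed-rank test, I'll report no demonstrated skill beyond secondary structure. I'll judge the correlations against roughly 0.7, about what simulation from a known structure achieves.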